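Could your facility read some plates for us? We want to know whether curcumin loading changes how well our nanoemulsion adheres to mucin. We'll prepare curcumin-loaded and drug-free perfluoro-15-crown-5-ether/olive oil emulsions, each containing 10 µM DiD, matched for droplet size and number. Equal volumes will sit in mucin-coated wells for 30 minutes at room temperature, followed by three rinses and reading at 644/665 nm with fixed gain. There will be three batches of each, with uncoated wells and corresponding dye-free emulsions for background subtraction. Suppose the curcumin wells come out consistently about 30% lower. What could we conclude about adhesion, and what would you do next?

A DiD molecule in these droplets sits in the olive oil or at an interface, since it dissolves poorly in the fluorocarbon. Curcumin collects in much the same places. Would it simply hide the signal? Curcumin absorbs mainly blue light, so it should neither screen 644 nm excitation nor accept energy efficiently from DiD. The dye-free emulsions cover any fluorescence of its own.

Before reaching the reader, though, the droplet is prepared, pipetted and left for 30 minutes, presumably under room lighting. Curcumin can absorb that light and generate singlet oxygen. The neighbouring fluorocarbon holds abundant oxygen and allows singlet oxygen to survive unusually long, while DiD has a polymethine chain vulnerable to oxidation. Loaded droplets could therefore lose fluorescence while adhering perfectly well. How much depends on the illumination, but similar handling could reproduce the loss across all three batches.

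The dense droplets may also settle during the wait. With size, number and bulk composition matched, settling should be similar for both formulations, and uncoated wells account for sticking to plastic. Both then face the same three rinses. None of those controls, however, shows that a retained droplet is equally bright in each formulation. Fixed gain and equal starting DiD do not establish that either.

A 30% drop would thus show less retained fluorescence, which could mean fewer droplets, dimmer droplets or both.

We can read the plates, and I would next run fresh emulsions protected from light from preparation onwards. Alongside them, include unrinsed wells containing known, matched droplet numbers, diluted into the assay's signal range and held for the same time. If these are equally bright and the mucin deficit persists, reduced adhesion is the reasonable interpretation. If their brightness differs, convert each formulation's signal to droplet number using its own standards before comparing. If the deficit disappears with light protection or that correction, the original result gives no grounds for saying that loading alone weakens adhesion.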